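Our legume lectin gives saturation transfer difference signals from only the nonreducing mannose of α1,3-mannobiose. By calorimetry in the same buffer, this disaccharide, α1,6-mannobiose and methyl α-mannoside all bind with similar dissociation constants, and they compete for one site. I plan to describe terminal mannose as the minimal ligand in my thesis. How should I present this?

Saturation transfer reports only on nonexchangeable protons close to the protein, so a silent sugar can still be required. That matters when silence is the sole reason for discarding a residue. Here, your calorimetry shows that the methyl mannoside binds about as well as either disaccharide, so the second mannose is dispensable. Go ahead with your description. Calculate (Ioff − Ion)/Ioff for the resolved protons, mark overlaps as undetermined, and place that map beside the dissociation constants, citing them as the evidence that one mannose is enough.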